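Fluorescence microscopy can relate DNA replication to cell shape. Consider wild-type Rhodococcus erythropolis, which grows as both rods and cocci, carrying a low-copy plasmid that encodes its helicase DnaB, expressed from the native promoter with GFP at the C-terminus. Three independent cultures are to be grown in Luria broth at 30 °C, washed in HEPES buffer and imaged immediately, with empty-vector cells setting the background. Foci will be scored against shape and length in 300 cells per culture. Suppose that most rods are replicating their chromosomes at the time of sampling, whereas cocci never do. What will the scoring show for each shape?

A DnaB focus appears when helicase hexamers stay at replication forks while free protein diffuses through the cell. The first concern is that GFP might impair the helicase. However, these cells retain their chromosomal dnaB, and the fusion needs only to join fork-bound hexamers to mark them. C-terminal fusions of bacterial replicative helicases generally can do so. Failure would require near-complete exclusion from forks or strong poisoning of mixed hexamers, the latter showing up as slow growth or filamentation relative to the empty-vector cells. Neither is the likeliest outcome.

The amounts also seem workable. A few plasmid copies with the native promoter should make half or more of the DnaB tagged, giving roughly three to six GFPs per fork, or twice that for unresolved sister forks. A free pool of a few hundred molecules, spread over some tens of resolution-sized areas, contributes a comparable amount per area. Foci should therefore be modest in brightness but detectable with sensitive imaging. Timing is favourable too. A chromosome of about 6.5 Mb, copied by two forks at roughly 300 to 600 bases per second, takes around 1.5 to 3 hours, so few rounds will finish during a wash lasting minutes.

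Plasmid replication might also recruit DnaB in cocci. Yet a plasmid of roughly 10 kb is copied in about half a minute, and a handful of such events over a generation of several hours would occupy only around 1 to 2% of cells at any instant. That is too little to obscure the contrast.

The scoring should therefore show foci in most rods, typically one or two, with longer rods tending to have more as forks separate or new rounds begin. A minority of rods, between rounds or below detection, will have none. Cocci should show diffuse or weak fluorescence and essentially no foci.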